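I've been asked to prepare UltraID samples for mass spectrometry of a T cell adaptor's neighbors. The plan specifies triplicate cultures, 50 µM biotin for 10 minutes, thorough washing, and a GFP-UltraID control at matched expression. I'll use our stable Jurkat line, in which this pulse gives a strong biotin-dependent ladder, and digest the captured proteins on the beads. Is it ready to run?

Most people would ask about bystander labeling, but the matched GFP fusion is there to account for it.

I do pause at a stock dose being used in anything called a T cell. A setting inherited from responsive material can fall short in more demanding material, and real activity then disappears into background. With UltraID that happens in expanded primary human T cells, possibly through competition for biotin. For those I would start at 500 µM for 16 hours in normal medium.

But the trouble arises only if the pulse is too weak for the cells in hand. Mine are a cell line in which it already labels strongly, exactly the circumstance in which the short pulse should be kept. The plan is ready. I'll give the triplicates 50 µM for 10 minutes, wash, lyse and proceed to capture.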